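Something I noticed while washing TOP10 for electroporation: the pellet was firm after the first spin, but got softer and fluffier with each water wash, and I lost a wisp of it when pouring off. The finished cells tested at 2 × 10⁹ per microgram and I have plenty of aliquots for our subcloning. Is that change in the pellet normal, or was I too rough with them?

That change is normal, and you weren't too rough. As the salts wash away, the negatively charged cell surfaces repel each other more strongly, so the pellet packs less tightly. A fluffy pellet is really a sign that the washes are working, and losing a wisp costs only a little yield. At 2 × 10⁹ per microgram, your cells are more than good enough for subcloning.

Next time, you can limit the loss by taking the bottles out as soon as the rotor stops and pouring in one smooth motion, or by pipetting off the last portion. A gentler brake setting helps, as does washing in ice-cold 10% glycerol, which tends to give a more manageable pellet.

For this batch, just keep the aliquots at −80°C, thaw each on ice and use it once.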